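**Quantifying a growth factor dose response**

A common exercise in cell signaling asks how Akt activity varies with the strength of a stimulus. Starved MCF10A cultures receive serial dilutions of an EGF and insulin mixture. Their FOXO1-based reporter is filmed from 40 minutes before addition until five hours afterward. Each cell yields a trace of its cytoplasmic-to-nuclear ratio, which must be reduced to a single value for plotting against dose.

The appropriate value is the median ratio from 90 to 300 minutes, less the prestimulation median. The conspicuous early peak is unsuitable because, for about an hour, part of the reporter's movement does not depend on Akt. Accordingly, cells pretreated with an Akt inhibitor still respond briefly and then fall back, whereas uninhibited cells remain high. Accept the window only if two distinct inhibitors, applied separately, each hold the change from baseline near zero throughout it. The boundary is not universal, so check it across the dose range.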